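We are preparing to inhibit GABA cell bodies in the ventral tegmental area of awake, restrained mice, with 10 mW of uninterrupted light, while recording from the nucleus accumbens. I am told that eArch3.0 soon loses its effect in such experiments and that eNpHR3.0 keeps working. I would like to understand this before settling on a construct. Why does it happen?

Judged by accumbens oscillations, eArch3.0's effect does diminish over one minute, while eNpHR3.0's survives for 30 minutes, but nobody can yet tell you why. Prolonged proton pumping may affect cells and circuits differently from chloride pumping, or expression, wavelength or light timing could be responsible. Perhaps the rhythm even returns while the neurons remain inhibited.

Labs report conflicting outcomes, so record responsive units in a few mice. Compare early, late and post-light firing with light-off firing, all under restraint. Choose eNpHR3.0, and proceed once suppression spans your entire exposure.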